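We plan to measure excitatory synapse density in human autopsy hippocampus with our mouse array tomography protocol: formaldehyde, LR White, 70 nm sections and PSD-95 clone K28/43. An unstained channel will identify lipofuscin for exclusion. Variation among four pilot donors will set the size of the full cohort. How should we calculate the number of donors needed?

Autofluorescent age pigment is the usual worry, but the unstained channel deals with it. Less obvious is that one binding site must represent a protein in material with a new history. A concealed site makes plentiful protein seem rare, much as some tagged proteins slip through a purification column, possibly because their tag is tucked away.

K28/43 gives almost no specific signal in similarly embedded autopsy cortex, perhaps because its epitope is covered or altered after death. Should hippocampus behave likewise, the pilot would estimate the variance of background, and no number of donors would rescue the study.

Postpone the calculation until you have screened the siblings K28/77, K28/74 and K28/37, which work in autopsy cortex, beside K28/43 on the pilot blocks. Titrate there, accepting puncta that span at least two sections next to synapsin. Choose on both sensitivity and specificity, then calculate cohort size from the between-donor variance obtained with that clone.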